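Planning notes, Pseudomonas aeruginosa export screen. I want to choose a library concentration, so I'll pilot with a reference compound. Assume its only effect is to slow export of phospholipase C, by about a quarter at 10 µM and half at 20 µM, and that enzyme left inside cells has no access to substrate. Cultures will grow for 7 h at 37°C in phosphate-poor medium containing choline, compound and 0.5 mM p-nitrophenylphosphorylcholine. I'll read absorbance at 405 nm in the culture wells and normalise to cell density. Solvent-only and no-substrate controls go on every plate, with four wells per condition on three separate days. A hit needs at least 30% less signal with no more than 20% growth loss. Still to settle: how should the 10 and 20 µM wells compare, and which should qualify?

The 10 µM wells should give roughly 75% of the solvent control's normalised signal and the 20 µM wells roughly 50%, so only 20 µM should qualify. Noise may occasionally push a 10 µM well past the 30% cutoff.

Only exported enzyme reaches the substrate, so slowing export throughout the incubation reduces accumulated p-nitrophenol proportionally, within the assay's linear range and after subtracting the no-substrate background. Growth should be unchanged, so both doses meet that criterion.

Direct inhibition of phospholipase C would also reduce colour, but this reference compound affects only export, so that cannot alter the pilot comparison. Use 20 µM for the library to detect compounds of similar potency.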